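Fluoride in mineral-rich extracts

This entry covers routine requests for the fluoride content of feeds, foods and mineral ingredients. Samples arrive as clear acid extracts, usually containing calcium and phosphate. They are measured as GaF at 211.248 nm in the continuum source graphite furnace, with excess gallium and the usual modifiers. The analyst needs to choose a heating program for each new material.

A rushed result at 1600 °C can be about 20% low from calcium, or inflated by phosphate.

1. Scan vaporization from 1000 to 1600 °C with standards and extracts, because furnaces differ.
2. Work just above the signal maximum, typically at 1300 °C. GaF already forms efficiently there. Further heat strengthens phosphate overlap and probably diverts fluorine into CaF, and aqueous standards correct neither.
3. Confirm recovery with and without your interferents, because the sizes of these errors are uncertain and some phosphate bias can remain.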